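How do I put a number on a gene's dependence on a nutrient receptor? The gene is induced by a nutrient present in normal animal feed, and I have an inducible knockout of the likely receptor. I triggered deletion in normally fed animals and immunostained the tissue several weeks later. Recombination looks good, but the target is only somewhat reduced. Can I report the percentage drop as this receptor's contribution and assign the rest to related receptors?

**Best answer:** Not yet, because the feed switched your gene on before you removed the receptor. Expression from that period can survive for weeks, making dependence look smaller than it is. A longer wait may not clear it. Keep this cohort as a maintenance comparison, and run another in this order.

1. Confirm that removing the nutrient lowers your target and returning it restores expression.
2. Keep the target low with a nutrient-free diet, watching animal health. A partial reduction may do little, and stored nutrients may require starting during gestation.
3. Trigger deletion during depletion, giving Cre-negative littermates the same treatment.
4. Restore the nutrient to both genotypes, leaving some of each depleted. Collect when refed controls match continuously supplemented animals.
5. Subtract depleted from refed signal within each genotype, and calculate dependence as 1 − (knockout difference / control difference).

Consider other receptors if induction survives verified deletion. The evidence for this approach is limited and rests on immunostaining, so don't skip the first step. Your number will describe switching the gene on, which may differ from keeping it on.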